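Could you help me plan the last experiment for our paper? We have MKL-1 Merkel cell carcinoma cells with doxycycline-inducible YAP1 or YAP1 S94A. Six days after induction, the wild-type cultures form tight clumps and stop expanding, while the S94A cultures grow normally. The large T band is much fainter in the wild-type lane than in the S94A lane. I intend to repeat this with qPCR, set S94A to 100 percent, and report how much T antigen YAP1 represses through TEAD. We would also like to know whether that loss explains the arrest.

Change the baseline first. S94A can raise T antigen even in cultures that grow normally, so part of the gap between your lanes may come from the mutant. Should wild-type fall to 50 percent of normal and S94A climb to 150 percent, you would report a two-thirds loss when only half was lost.

1. Make an inducible GFP line in the same vector. Run all three lines with and without doxycycline. Choose replicate numbers from pilot variance, because qPCR can miss a twofold drop.

2. Harvest RNA around day 3, before viability falls. Measure protein, viability and EdU incorporation around day 6, dissociating the clumps enzymatically.

3. Verify that both YAP1 proteins appear and that only wild-type induces CCN1. This checks TEAD activation but cannot show that S94A does nothing else.

4. For T antigen, take L = log2(induced/uninduced) in each line. Report W = L(wild-type) − L(GFP) and M = L(S94A) − L(GFP), each with a two-sided test. Your original plan gives only W − M.

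5. Read the signs. Negative W with zero or positive M supports TEAD dependence, without establishing direct repression. Expect W near −1 for RNA. Report a positive M as a finding of its own. Matching shifts suggest stress or a TEAD-independent effect. Check that the blots agree.

6. If you add RNA-Seq, compare each construct with GFP, requiring, say, a twofold change and adjusted P ≤ 0.05. Drop a wild-type hit only if S94A moves it the same way.

7. To address the arrest, restore large T from a constitutive promoter, with an RB1-binding-defective version as a control. Confirm by blot that levels hold after induction. Expect partial rescue that needs RB1 binding, with clumping persisting.

The mutant-driven rise has no known cause, and the evidence comes mainly from one cell line, so rely on your own M for its size.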